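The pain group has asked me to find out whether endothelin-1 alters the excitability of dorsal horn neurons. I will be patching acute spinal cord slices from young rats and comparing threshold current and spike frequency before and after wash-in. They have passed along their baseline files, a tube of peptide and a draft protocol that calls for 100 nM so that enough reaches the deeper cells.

Whatever reaches the deeper cells will also reach the vessels in the slice. Nanomolar endothelin-1 can make them contract, probably dragging tissue against my pipette, and the resulting loss of spikes would look like strong inhibition. A clean vehicle run would not reassure me, since vehicle constricts nothing. Nor would rescue by a blocker, which acts on vessels too.

So my first task is finding a dose that leaves the tissue still. I will make a 100 nM working solution and put 25, 50 or 100 µL into 50 mL of bath, giving 50, 100 and 200 pM. Each gets a new slice, with pictures of a large nearby vessel before and during exposure. I will adopt the highest dose with no narrowing, no movement and no more than 15% drift in series resistance over half an hour.

Then I can compare peptide with time-matched vehicle using 500 ms pulses from 0 to 500 pA, checking that cells can still spike. My guess of 200 pM is borrowed from scant amygdala evidence. Spinal cord could need less, and its neurons might respond in either direction.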